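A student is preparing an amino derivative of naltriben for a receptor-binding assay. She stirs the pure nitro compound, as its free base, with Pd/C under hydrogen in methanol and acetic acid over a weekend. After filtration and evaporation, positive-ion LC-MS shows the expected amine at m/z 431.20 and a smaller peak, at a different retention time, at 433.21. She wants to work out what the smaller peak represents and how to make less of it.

The assignment follows from which atoms the reaction mixture can add or remove.

Reducing a nitro group to an amine removes two oxygens and adds two hydrogens, for a net loss of 29.97 Da. An amine at 431.20 therefore comes from a precursor at 461.17. The reduction passes through a hydroxylamine, which has one more oxygen than the amine and would appear at 447.19. If hydrogenation continues elsewhere in the molecule, each additional molecule of hydrogen adds about 2.016 Da, giving 433.21 first.

When such phenolic morphinans are hydrogenated in HCl buffer, chlorine can also replace a hydrogen and add 34 Da. Here the free base was reduced in methanol and acetic acid, with no chlorine source, so that route is closed. The usual reading of over-reduction applies, and the procedure follows from the masses.

1. Subtract the target's mass from the byproduct's mass. The difference of about 2.01 matches two added hydrogens.

2. Compare retention times. The amine's natural isotope signal near 433 must travel with the amine. This peak elutes separately, so it belongs to another compound.

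3. Extract 461.17 and 447.19 to check for unfinished reduction. If both are absent, there is room to shorten the run.

4. Estimate the byproduct's share from the UV trace, remembering that the compounds may respond differently.

5. Purify the amine by chromatography. If the site of reduction matters, isolate the byproduct and compare its NMR spectrum with the amine's. Opening of the ether bridge is plausible, but mass alone cannot locate the added hydrogens.

6. Repeat the reaction in the same solvent system, sampling regularly and stopping when the precursor and hydroxylamine disappear. If the +2 product appears before then, use less catalyst. Purge with nitrogen before filtering, and keep the spent catalyst wet.

Cutting the weekend-long exposure is the change most likely to help.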